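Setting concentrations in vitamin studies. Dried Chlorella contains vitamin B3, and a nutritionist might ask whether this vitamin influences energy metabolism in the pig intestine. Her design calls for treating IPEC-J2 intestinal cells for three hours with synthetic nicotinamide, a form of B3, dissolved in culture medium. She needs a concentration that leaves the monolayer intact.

Run an ordinary dilution series beside a medium-only control, and inspect for rounding and detachment at three hours. Extra preparation matters when the test material is an extract of dried Chlorella: washing that powder before disruption lets IPEC-J2 cells withstand some ten to a thousand times more during exposures of up to eight hours. Here the vitamin is synthetic, so nothing from an algal powder reaches the culture. Take the highest undamaging concentration at face value, and carry out the metabolism experiment at about half of it.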